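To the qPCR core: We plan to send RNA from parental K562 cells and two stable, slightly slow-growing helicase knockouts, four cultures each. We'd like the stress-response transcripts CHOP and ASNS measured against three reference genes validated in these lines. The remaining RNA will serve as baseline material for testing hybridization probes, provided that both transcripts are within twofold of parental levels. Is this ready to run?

Reply: A knockout can shift reference genes, but you have already validated yours.

Your samples do resemble a troublesome case, in which a long-lasting, mild disturbance is judged by markers of a sudden one. Such knockouts can translate extra ATF4 while its target transcripts look normal, possibly through feedback. Flat qPCR results therefore couldn't show that the integrated stress response is off.

However, your decision depends only on how much of these two transcripts is in the tube. A probe sees the same RNA whether or not the cells were quietly making more ATF4. Send the samples as planned. We'll run standard qPCR and report fold changes with confidence intervals against your twofold limit.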